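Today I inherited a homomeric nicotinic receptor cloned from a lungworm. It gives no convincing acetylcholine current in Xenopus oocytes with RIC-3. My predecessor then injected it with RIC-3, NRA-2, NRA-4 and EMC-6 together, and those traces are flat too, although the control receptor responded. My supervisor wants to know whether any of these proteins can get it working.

I cannot cross any of them off yet. Helpers that each rescue a receptor can shrink or abolish its current when pooled. I will keep receptor plus RIC-3 as my baseline and add NRA-2, NRA-4 or EMC-6 in three separate groups, splitting even the supposed NRA partners. I will compare 12 to 15 oocytes per group on the same days with 100 µM acetylcholine, through at least day three. Evidence for this interference comes mainly from one receptor, so I will confirm any rescue in fresh oocytes. A combination stays only if it beats the best single addition.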